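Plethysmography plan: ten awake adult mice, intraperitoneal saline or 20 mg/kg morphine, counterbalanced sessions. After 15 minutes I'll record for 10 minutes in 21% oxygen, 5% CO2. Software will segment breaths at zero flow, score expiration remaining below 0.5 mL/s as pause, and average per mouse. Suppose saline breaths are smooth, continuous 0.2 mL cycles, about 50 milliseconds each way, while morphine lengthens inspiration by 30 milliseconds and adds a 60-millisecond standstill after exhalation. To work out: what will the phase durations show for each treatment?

The saline breath sets the scale. Moving 0.2 mL in 50 milliseconds requires a mean flow of 4 mL/s, and a smooth, roughly half-sine profile peaks near 6.3 mL/s. The 0.5 mL/s threshold is therefore about 8% of peak expiratory flow.

Every expiration passes through low flow on its way to zero, so the software could score a normal tail as pause. For this waveform, the time below threshold is about (50/π) × arcsin(0.08), or 1.3 milliseconds at each end of expiration. That gives roughly 1 millisecond of apparent pause if only the tail counts, or 2.5 if both ends do. To rival a 60-millisecond standstill, normal breaths would need a long, shallow tail, which smooth, continuous 50-millisecond expirations cannot provide. The same small offset also appears under morphine, so it largely cancels in the comparison.

The standstill itself sits at zero flow, where noise could trigger an early breath boundary and move some pause into inspiration. However, even the slower morphine inspiration peaks near 4 mL/s if volume is maintained, so true onsets should be easy to distinguish from baseline flicker. The usual minimum-volume criterion for a breath deals with this.

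Saline should therefore show about 50 milliseconds of inspiration, 48 to 49 of active expiratory flow and a negligible pause of 1 to 3. Morphine should show about 80 milliseconds of inspiration, an essentially unchanged 48 to 49 of expiratory flow and a pause of 61 to 63. If pause is included in total expiratory time, that rises from 50 to 110 milliseconds. The cycle lengthens from 100 to 190 milliseconds, slowing breathing from about 600 to 316 breaths per minute, and the analysis will correctly assign one third of the added time to inspiration and two thirds to pause.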